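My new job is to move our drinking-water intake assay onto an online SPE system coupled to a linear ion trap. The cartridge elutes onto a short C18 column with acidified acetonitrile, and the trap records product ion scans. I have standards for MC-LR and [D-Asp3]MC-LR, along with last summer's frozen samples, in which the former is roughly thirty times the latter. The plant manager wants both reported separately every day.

It is tempting to take the strongest product of 981.5 and trust the retention match. However, samples rich in MC-LR may carry isomers missing an Adda backbone methyl, and these can pass through C18 alongside [D-Asp3]MC-LR. Changing the analyzer does not remove them. Any shared fragment, including the customary 135.1 and 213.1, counts them as analyte while ion ratios can look normal.

The choice of product ions therefore matters most. I will build the calibration on 981.5 → 539.3 and require 375.2 as the qualifier, because that pair places the missing methyl correctly. The Adda variants give 553.3 and 361.2 instead, plus 585.3 in place of 599.4, so I will look for those three under my peak.

My short column must also separate [Dha7]MC-LR, which gives 539.3 too and elutes near MC-LR. I will determine quantitation limits on the selective ions and load more water if needed.

Nobody knows well how common these variants are. I will check the frozen samples for the shifted ions and for agreement between concentrations from 539.3 and 375.2.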